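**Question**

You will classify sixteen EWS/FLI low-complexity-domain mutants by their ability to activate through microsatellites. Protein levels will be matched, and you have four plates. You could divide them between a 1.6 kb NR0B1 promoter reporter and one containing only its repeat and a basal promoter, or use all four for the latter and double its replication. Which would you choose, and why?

**Model answer**

The second option relies entirely on a recognition site cut away from its flanks. Flanks can add contacts or stabilise binding, so their removal tends to depress activity. Peptides trimmed close to their binding core can stimulate T cells poorly, for example, possibly because they sit less securely on the presenting molecule.

Here the repeat is the core and the promoter supplies the flanks. Extra replicates would only measure an underestimate more precisely, and functional mutants could be discarded.

I would divide the plates. An EWS mutant can appear almost dead on the isolated repeat yet match wild type on the native promoter, perhaps through neighbouring factors, although the frequency is unknown. I would test all sixteen on both, with wild type, empty vector and an EWS-domain deletion. Those working on just one are context-dependent, and only double failures are inactive in these assays. Because endogenous activity can be partial, I would check each class by depletion and rescue in Ewing cells.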